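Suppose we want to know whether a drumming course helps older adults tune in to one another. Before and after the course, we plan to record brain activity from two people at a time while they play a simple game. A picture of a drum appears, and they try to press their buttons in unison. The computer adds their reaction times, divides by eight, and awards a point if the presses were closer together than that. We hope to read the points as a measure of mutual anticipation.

Yet two people who simply hurry will often score, because quick reactions resemble each other. So we shrink the margin smoothly at speed. For each time below 1.6 seconds, calculate A = (exp(RT) − 1)/2.5; otherwise, A is just RT. The raw gap must now fall under (A1 + A2)/8, which roughly halves the margin for quick reactions. Tell players that hurrying makes winning harder, while keeping the formula and breakpoint secret. The evidence is modest and inconsistent between laboratories, so check in your own pilot that coordinating beats racing.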